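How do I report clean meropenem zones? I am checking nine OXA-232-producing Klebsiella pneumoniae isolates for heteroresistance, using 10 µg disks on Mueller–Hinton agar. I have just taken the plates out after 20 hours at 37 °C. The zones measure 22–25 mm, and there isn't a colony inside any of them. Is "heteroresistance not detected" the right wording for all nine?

Put those plates back and read them again at 40 hours in total. Survivors in OXA-48-like producers can take that long to become visible, so today's wording is "undetermined". Discrete colonies of the same species at either reading mean positive. A zone still empty tomorrow means "screen-negative at 40 hours", which does not exclude heteroresistance.

To address drug decay, incubate a susceptible strain and a meropenem–avibactam disk (10 µg plus 5 µg) equally long. A clear combination zone suggests that growth needs the enzyme. If the susceptible control was omitted or develops inner colonies, repeat the test.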